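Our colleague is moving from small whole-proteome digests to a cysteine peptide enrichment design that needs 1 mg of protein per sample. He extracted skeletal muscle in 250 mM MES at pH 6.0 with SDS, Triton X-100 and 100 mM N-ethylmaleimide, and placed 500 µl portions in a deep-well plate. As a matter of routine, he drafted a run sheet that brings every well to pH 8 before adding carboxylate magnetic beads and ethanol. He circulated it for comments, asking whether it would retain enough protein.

Denatured protein in pH 6.0 MES and detergent is captured efficiently on carboxylate beads when ethanol is added, and this holds at the milligram scale too. He should delete the pH adjustment and start from an expectation of about 90% binding or more. The N-ethylmaleimide is no obstacle.

His draft follows the standard advice for SP3, as this cleanup is called, which seems sensible when beads and SDS-coated protein are both negative. Charge is a poor guide, however, probably because solvent-driven aggregation dominates. Titrating adds work and volume while removing the acidity that restrains stray thiol oxidation.

After shearing the DNA, he should mix each 500 µl sample with 5 mg of drained beads, add 500 µl of absolute ethanol and shake. He should then collect the beads magnetically and wash five times with 80% ethanol before digestion.

One well will show whether his plate and magnet perform properly. Its supernatant concentration, read against matrix-matched standards, times the supernatant volume and divided by 1 mg, gives the share that escaped.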